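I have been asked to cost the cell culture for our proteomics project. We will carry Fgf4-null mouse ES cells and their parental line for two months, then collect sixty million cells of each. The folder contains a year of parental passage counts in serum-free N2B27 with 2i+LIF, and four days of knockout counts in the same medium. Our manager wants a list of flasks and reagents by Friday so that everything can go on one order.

First, I must budget for keeping the knockout on fibronectin in 2i+LIF with 10% fetal bovine serum from the start. Simply doubling the parental order would assume equal growth, yet Fgf4-null cells can become very slow in long-term serum-free 2i+LIF. Having a MEK inhibitor in the medium does not make the lines equivalent, and four days of counts cannot vouch for two months.

I also need serum-free medium for at least the final day before collection, or serum signals could muddy the comparison. I will include parental flasks with the same serum history.

Flask numbers should come from new counts in the supplemented medium, where growth may still lag. With F as harvested over seeded cells, I need to plate at least sixty million divided by F^k, starting k passages before collection. Friday's quantities will therefore need a margin.

The warning comes from a single laboratory's experience, with no growth curves I could borrow. I will chart cumulative doublings for both lines and revisit the quantities before the final expansion.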